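Tetramethylpiperidine looks too bulky to do anything but act as a base. Yet in an iodine-driven guanidine synthesis, it captures the intermediate that a secondary amine was meant to attack. The yield falls although the amine is sound. Whenever reactants share a limited partner, one's poor showing may reflect the other's success.

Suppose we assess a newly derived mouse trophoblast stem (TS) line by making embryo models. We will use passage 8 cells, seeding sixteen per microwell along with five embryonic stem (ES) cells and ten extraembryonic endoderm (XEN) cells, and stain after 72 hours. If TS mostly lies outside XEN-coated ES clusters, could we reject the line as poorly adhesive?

This test judges one binder while a rival is present, so failure may just mean that no room remained. ES stands for the intermediate, TS for the amine and XEN for the base. We could discard a healthy line.

The base can be swapped for one that doesn't compete, but XEN must stay to form the coat. It attaches to ES more strongly than normal TS does, and raising it from five cells to ten can by itself leave TS outside. Evidence from other labs is divided, so check before judging.

1. Seed five and ten XEN cells, holding ES and TS constant.
2. Include a trusted TS line at both doses.
3. Stain all lineages on days 1 and 3, scoring ES–TS contact.
4. Suspect the new line only if it fails where the trusted one succeeds.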